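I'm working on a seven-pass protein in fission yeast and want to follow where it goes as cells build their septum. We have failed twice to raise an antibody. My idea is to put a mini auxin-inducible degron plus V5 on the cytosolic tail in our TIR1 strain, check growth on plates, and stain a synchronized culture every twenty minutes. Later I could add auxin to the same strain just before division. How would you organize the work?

I would make two strains in the same week, one with your cassette and one with V5 only. Keep the parent, insertion point, linker and untranslated region identical, and base your account of the protein's movements on the V5-only strain.

A tail that accepts a short epitope may still traffic badly with a degron attached. Most of the fusion could linger in early secretory membranes while enough arrives to support division. Your plates would look fine, yet you could miss a visit to the septum entirely. There is too little evidence to say how likely this is in yeast, so compare directly.

Take both strains through the time course without auxin, using endoplasmic reticulum, Golgi and septum markers. Measure each compartment's share of the cellular V5 signal after subtracting background, and add long exposures to catch faint pools. If the strains differ more than sister isolates do, favor V5 alone and check it with a tag at another position.

The degron strain remains useful for your timed depletion if it is normal untreated, loses the protein efficiently and is rescued by a degron-free gene. Include untreated cells and the auxin-treated parent, and confirm the defect by repressing transcription.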